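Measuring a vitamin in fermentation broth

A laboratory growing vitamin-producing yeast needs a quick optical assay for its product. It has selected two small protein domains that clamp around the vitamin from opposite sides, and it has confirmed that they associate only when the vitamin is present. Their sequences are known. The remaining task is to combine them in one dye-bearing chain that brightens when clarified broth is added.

The usual approach joins the domains in any order and borrows double labelling from antibody sensors, which can create quenching that binding never relieves. A linker dye may then reduce the response, possibly because the two dyes stay in contact. Begin instead with one N-terminal dye. Count the tryptophans in each domain and put the richer one immediately after the dye's short spacer, since these residues quench only at close range. Support for this rule comes from one domain pair. Where resources allow, build both orders and keep the one with the larger ratio of saturated to ligand-free fluorescence.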